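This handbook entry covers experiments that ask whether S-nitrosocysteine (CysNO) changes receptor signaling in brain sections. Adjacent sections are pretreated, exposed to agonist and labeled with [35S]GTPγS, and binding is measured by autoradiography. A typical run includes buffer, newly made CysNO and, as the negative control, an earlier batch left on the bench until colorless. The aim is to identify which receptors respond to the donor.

Treat the earlier batch as a separate treatment with unknown activity. CysNO left for two days in light and air can nearly abolish receptor-stimulated binding, whereas fresh donor enhances muscarinic responses. Using that stock as the reference could inflate an enhancement or disguise an inhibition. Fading shows only that the donor has gone.

1. Make donor immediately before use, because it decays quickly. Mix equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM thiol. After ten minutes in the dark, neutralize with 1.5 volumes of 100 mM NaOH. Check the concentration near 335 nm.
2. Apply 0.5–1 mM donor for an hour during GDP loading. Exclude light and dithiothreitol and include 1 mM EDTA, all to limit breakdown.
3. Measure basal binding under every treatment, since fresh donor can raise it. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
4. Add 1 mM dithiothreitol or reduced glutathione to parallel sections during labeling. Fresh-donor effects should disappear if they reflect reversible thiol modification.
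5. Repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP to check for general nitric oxide or cGMP effects. A reversible effect confined to S-nitrosothiols supports S-nitrosylation, although S-thiolation remains possible.
6. Compare any aged stock with untreated and pH-matched vehicle sections across several receptors. Include adenosine A1, which fresh donor barely affects. Loss of every response suggests nonspecific interference and disqualifies the stock as a control.

The evidence on aged stock is qualitative and covers one donor and one aging condition in brain sections. Decomposition products are the likely cause, but the active species, the speed of onset and the reversibility are unknown. You may use a spent batch as a control once step 6 shows that it is inactive.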